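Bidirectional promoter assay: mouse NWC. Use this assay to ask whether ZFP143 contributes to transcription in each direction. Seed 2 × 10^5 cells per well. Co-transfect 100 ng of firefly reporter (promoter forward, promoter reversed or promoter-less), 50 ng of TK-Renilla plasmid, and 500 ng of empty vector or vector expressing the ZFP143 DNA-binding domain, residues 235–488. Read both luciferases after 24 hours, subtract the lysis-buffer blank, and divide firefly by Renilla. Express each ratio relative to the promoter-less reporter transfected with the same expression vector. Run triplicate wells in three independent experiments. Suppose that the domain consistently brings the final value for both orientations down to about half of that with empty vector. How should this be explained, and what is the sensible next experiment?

My first question is what else differs between wells with the domain and wells with empty vector. Total DNA is matched, but only one set makes a foreign protein, which could burden cells or dampen transcription generally. A general drop would affect firefly and Renilla together and largely cancel. Even an effect peculiar to TK-Renilla cancels in the second division, because the promoter-less reporter receives the same Renilla plasmid and expression vector. To halve the final value, burden would have to favour this promoter as a target over both references. That seems unlikely for an isolated DNA-binding domain, which lacks the activation region that usually sequesters coactivators.

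I also wonder about the promoter-less denominator, since it is small and shared by both orientations. If the domain doubled that background, both values would halve. However, I see no reason for this domain to activate the backbone, and blank noise would hardly give the same twofold shift in three experiments. The existing raw counts can confirm this.

I therefore read the result as dominant-negative competition: the domain occupies ZFP143 sites without activating, displacing endogenous protein that supports transcription in both directions. The remaining half could reflect incomplete competition or other factors. Next I would mutate the promoter's ZFP143 sites, singly and together, and test both orientations with and without the domain. I expect lower activity and loss of further inhibition. ZFP143 knockdown or ChIP would then confirm that ZFP143 itself, rather than another protein sharing the sites, is responsible.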